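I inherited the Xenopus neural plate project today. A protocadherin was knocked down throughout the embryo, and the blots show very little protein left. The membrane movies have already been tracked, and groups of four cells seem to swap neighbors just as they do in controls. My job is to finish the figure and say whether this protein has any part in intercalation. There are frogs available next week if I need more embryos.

First I need embryos with scattered, labeled knockdown cells among untreated ones. Junctions compete, so depleting everything may have preserved their balance, and more of the same movies won't reveal that. I'll sort quartets by whether the depleted cells are separating, meeting, or surrounding the group, and whether one or both of each pair are affected. Pooling would dilute a sensitive position. Once controls finish, I'll compare each class's failure fraction with untreated groups in the same embryo and with the uniform knockdown. Until then, a role through differences between neighbors remains untested.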